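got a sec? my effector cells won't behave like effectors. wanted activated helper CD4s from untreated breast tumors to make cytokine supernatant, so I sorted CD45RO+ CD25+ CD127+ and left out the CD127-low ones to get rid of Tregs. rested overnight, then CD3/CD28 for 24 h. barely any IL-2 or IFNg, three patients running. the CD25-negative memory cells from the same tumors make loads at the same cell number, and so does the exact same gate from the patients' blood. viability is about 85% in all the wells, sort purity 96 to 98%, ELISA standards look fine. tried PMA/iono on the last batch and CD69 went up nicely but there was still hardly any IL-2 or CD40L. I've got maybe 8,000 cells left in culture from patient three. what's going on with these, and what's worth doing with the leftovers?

My bet is that you've sorted mostly Treg-like cells. In blood, CD25+ CD127+ cells are mainly conventional, but in breast tumors they can carry the activated Treg program (FOXP3, CTLA-4, CCR8), so leaving out the CD127-low cells doesn't remove it. Good CD69 with little IL-2 or CD40L after PMA/iono fits that well. Exhausted effectors are the runner-up, but PMA/iono usually rescues them at least partly.

For the leftovers, pick one test:

- I'd stain one tube for viability, FOXP3, Helios, CTLA-4 and CCR8 alongside your stimulated CD25-negative controls, with minimal washes. Uniformly FOXP3-high, Helios+, CCR8+ cells support Treg-like identity, but FOXP3 alone won't, since activation induces it.
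- Or send them for FOXP3 TSDR methylation, because stimulation doesn't mimic it. Freeze a washed pellet, plus CD25-negative cells as a control, and confirm the assay accepts that input. In women, pure Tregs read around 50% demethylated unless corrected for the inactive X. These cells may be an intermediate state, so a methylated result wouldn't make them effectors.

Whether they actually suppress is uncertain, and there are too few for a decent suppression assay.

For supernatant, use the CD25-negative memory cells, which already work. Try 50,000 in 200 µl with CD3/CD28 for 24 to 48 hours. If you need the ones activated in the tumor, sort PD-1+ CCR8-negative cells with low or intermediate CD25, and check FOXP3 on a fresh aliquot. Stain your old gate in that same aliquot, and if it's FOXP3-negative, check PD-1 and TOX for exhaustion.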